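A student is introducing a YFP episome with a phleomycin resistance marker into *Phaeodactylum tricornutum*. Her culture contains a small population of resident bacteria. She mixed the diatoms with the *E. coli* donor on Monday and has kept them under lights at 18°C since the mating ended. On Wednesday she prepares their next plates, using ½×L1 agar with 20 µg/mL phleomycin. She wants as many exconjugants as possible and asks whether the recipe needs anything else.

**1. Mating took place two days ago, so what are these plates for?**

They select diatoms that have already received the episome.

**2. When does plain agar cost colonies?**

It does so during growth before conjugation. Including 5% LB then roughly doubles both the harvest and the exconjugants per cell, even with a few resident bacteria. Her new plates play no part in that stage.

**3. Should she change her recipe?**

No. She should spread the recovered cells on ½×L1 with phleomycin as planned and count colonies after 7–10 days.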